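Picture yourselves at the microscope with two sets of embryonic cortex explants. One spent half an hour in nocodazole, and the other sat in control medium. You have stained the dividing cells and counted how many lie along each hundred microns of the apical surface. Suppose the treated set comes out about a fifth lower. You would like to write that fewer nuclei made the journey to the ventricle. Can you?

Not yet. Think of dots on a rubber band. Nocodazole can make the wall thinner and its apical surface about 1.25 times longer, and that would explain your whole missing fifth.

So trace the surface between matching landmarks in treated and control littermates. Divide treated length by control length, and multiply your treated density by the answer. Eighty percent times 1.25 puts you right back at control. Only what's left over can tell you about migration or mitosis. Labs disagree about this stretching, so always measure it in your own explants.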